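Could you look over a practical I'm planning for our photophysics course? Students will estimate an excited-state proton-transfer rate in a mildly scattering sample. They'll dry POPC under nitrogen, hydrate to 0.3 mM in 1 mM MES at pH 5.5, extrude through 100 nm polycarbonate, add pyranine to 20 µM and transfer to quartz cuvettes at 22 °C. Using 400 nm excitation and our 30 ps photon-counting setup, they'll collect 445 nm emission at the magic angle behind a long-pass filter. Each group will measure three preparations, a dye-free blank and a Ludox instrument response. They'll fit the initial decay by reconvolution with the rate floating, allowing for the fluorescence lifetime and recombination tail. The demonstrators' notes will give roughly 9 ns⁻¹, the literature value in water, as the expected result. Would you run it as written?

For the value in water to be a fair target, we need pyranine to start protonated and to release its proton into ordinary bulk water. Its ground-state pKa is roughly 7.3 to 8, depending on ionic strength, so at pH 5.5 nearly all of it is protonated. Excitation at 400 nm and detection at 445 nm both select that form, and the excited-state pKa is low enough for transfer to proceed readily.

Could the vesicles slow it down? Binding at an interface can do that, but pyranine carries three negative charges and POPC has no net charge. At 0.3 mM, the lipid occupies only roughly 0.02 percent of the volume, so we would need strong partitioning to build up a substantial bound population. Adding dye after extrusion simply leaves it in the outside water. The buffer could also accept protons, but even diffusion-limited reaction with 1 mM base would contribute only roughly 0.01 per nanosecond, which is negligible beside nine.

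Now we can check the measurement itself. The expected rate corresponds to about 110 ps, which a 30 ps response can resolve by reconvolution. Geminate recombination and ordinary fluorescence decay would bias a simple exponential interpretation, but the fit allows for both, and magic-angle detection removes rotation on a similar timescale. Scattered excitation could imitate a fast component, although the filter should reject it and the blank would reveal leakage. The main water Raman band lies near 463 nm and should be weak beside this much dye. Absorbance is roughly 0.4 to 0.5 across a centimetre, which attenuates excitation without changing the kinetics, while little deprotonated dye is present to reabsorb the emission.

I would run the practical as written and keep roughly 9 ns⁻¹ in the notes. I am fairly confident that the risk of a meaningful shift from the vesicles or buffer is small, and that students will land near that value with some spread from fitting the tail.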